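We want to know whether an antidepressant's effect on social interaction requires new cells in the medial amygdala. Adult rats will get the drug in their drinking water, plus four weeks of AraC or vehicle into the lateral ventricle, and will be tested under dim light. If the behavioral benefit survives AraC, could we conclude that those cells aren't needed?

You'd be interpreting a negative result from a blocker applied some distance from its target. An agent that is eliminated as it spreads can be potent near its source and ineffective farther out. If your amygdala progenitors escape AraC, the benefit could persist whether or not it needs them, and you might discard a correct hypothesis.

So you couldn't conclude that. In rats, ventricular AraC reduces periventricular cell addition but apparently spares the medial amygdala, probably because it is cleared before arriving. Ventricular BrdU seems to miss that region too, so it can't provide your check. Inject BrdU intraperitoneally each day in both groups, and compare counts in the amygdala and a periventricular control nucleus. Unchanged behavior becomes informative only once you've shown that amygdala counts fell.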